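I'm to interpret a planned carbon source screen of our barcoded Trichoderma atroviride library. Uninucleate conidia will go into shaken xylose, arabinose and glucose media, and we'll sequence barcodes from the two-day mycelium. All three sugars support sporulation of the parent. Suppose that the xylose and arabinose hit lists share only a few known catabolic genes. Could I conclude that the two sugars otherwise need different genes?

A difference between conditions means little until I know that one condition would agree with itself. Here I'd be measuring shares in a population whose members never break up into mixable units. In such populations, whoever happens to establish first may contribute far more material than its genes warrant, and the beneficiaries change with every run.

Something like that probably goes on among fusing germlings. Whatever the cause, liquid replicates of this fungus can correlate as weakly as 0.1. Two xylose flasks might therefore give much the same picture as xylose against arabinose, with a few strong genes in common and a long tail of mismatches. I could end up describing two sugar-specific programmes made entirely of noise.

So I couldn't draw that conclusion from the flasks. I want the comparison made on agar, with newly produced conidia as the sample, where agreement is more like 0.6. That estimate is thinly supported, so I'll verify it on a small run.

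I'll reserve part of a fresh spore batch as the reference, plate the remainder on minimal agar with 1% of each sugar separately, and collect and mix each replicate's spores after about 84 hours at 28 °C. Glucose will expose the general sporulation defects. Only genes with well-supported log2 scores below −1.5 against both glucose and the reference will enter the lists I compare.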